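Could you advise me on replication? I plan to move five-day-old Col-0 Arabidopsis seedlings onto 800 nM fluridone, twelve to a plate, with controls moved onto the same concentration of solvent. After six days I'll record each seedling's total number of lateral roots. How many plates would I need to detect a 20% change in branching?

Handling damage is the usual worry, but your controls are moved too. I'm more concerned that your total merges tissue formed before the drug with tissue formed after it. A strong local response shrinks when added to parts that don't share it, and can vanish if they oppose it. In blood vessel cells, for instance, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane, yet looks idle in whole-cell extracts.

Your seedling total is like that extract. It could sit near the control value however many plates you pour, and you would confidently report no effect.

After transfer, fluridone raises the actual number of laterals on the old root, apparently through a brief auxin surge, and lowers it on root grown afterwards. Scoring just the new part would lose the increase as well. So run a pilot in which you mark every tip at transfer and photograph daily. On day three or four, record counts and lengths on each side of the mark, against the matching control zone. Estimate the variation between plates for each zone, and choose enough plates to detect your 20% change in whichever needs more.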